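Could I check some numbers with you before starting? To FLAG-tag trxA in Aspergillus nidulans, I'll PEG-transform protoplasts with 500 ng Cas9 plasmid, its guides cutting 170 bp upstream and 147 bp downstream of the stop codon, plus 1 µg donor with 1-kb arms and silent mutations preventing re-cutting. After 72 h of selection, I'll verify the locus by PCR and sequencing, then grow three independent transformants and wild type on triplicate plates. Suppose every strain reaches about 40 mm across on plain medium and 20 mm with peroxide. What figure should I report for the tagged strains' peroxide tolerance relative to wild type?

The comparison is a ratio of ratios. Each strain's diameter on peroxide is divided by its diameter on plain medium, giving 20/40, or 0.50, and the tagged value is then divided by the wild-type value. The question is whether anything besides the tag differs between the strains enough to distort that result.

Two guides give more opportunity for off-target cutting than one, and protoplasting can itself introduce changes that sequencing trxA would miss. To mislead here, however, such a change would have to offset a defect caused by the tag almost exactly, leave ordinary growth untouched, and do so in all three independent transformants. That is very unlikely. The more probable consequences of paired cuts, deletion or inversion of the roughly 317 bp between them, would be found by the planned PCR and sequencing.

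The transformants have also been through selection and may differ from wild type in a marker or a retained plasmid. A resulting growth difference would not necessarily cancel on normalization, since nutrition can interact with oxidative stress. Here, though, the strains match on plain medium as well as on peroxide, so the marker would again have to provide an improbably exact compensation. With all strains on the same nonselective, suitably supplemented medium and the same batch of peroxide plates, there is little reason to suspect this. The dose is also informative, because halving the diameter leaves room to see either greater sensitivity or greater resistance.

The figure to report is about 100% of wild-type tolerance, from 0.50 divided by 0.50, with the spread among the three transformants. The 50% value is the diameter that every strain retains under peroxide. The supported conclusion is that tagging trxA causes no detectable change in peroxide tolerance, measured by radial growth at this dose.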